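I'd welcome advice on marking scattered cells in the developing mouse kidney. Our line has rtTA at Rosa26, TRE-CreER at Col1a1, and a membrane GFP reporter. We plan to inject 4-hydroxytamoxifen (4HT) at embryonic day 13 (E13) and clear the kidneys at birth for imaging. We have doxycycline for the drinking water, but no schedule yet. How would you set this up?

Start from the fact that your inducible promoter has no job for almost two weeks of development. Elements kept inactive that long can become hard to wake, probably because they are epigenetically silenced. A schedule that allows only enough time to make the protein overlooks this.

If your Tet promoter behaves that way, doxycycline given shortly before E13 would produce little CreER. The kidneys would be nearly blank across a whole 4HT series, and you might decide that the line doesn't work in that organ. This is only a suspicion, since both your locus and your tissue differ from the case I can vouch for.

That case is retinal ganglion cells, with both components at Rosa26. There, sparse labeling requires doxycycline from E2–E4 even though 4HT comes at E10–E12, and heavier 4HT dosing doesn't rescue a start after about E5.

So compare starting days before you titrate anything. Give some plugged females 1 mg/mL from E3 and others the same from E10, continuing until E14, with an identical 4HT dose at E13. Use several litters for each, and add doxycycline-only controls. If inducibility is being lost, the early group should show clearly more labeling. In that event, adopt the E3 start, and then adjust 4HT for the spacing you need.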